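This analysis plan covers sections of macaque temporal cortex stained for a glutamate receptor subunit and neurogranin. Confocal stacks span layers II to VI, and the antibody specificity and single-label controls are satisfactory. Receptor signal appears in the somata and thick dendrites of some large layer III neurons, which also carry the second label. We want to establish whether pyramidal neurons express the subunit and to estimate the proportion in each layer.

The standard analysis reads overlap with a pyramidal marker as pyramidal expression, which fails if the marker also labels other neurons. That is a concern with SMI-32 in macaque cortex. It stains the dendrites of some large multipolar cells, probably interneurons, and these could supply an entire small double-labeled subset. Such cells need tracing and a test against an independent principal-cell marker before being called even putatively pyramidal.

Our cells are identified by neurogranin, which is itself the kind of marker that test calls for. No assignment depends on SMI-32, so we will use the standard analysis.

1. Sample fields systematically within each layer.
2. Mark neurogranin-positive somata with the receptor channel hidden.
3. Score receptor signal within those somata in single optical sections, using thresholds set from the controls.
4. Divide the double-labeled count by the neurogranin-positive count for each layer and animal.

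We will report these fractions as receptor expression in neurogranin-positive pyramidal neurons, with the animal as the unit of replication. No additional staining series is planned.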